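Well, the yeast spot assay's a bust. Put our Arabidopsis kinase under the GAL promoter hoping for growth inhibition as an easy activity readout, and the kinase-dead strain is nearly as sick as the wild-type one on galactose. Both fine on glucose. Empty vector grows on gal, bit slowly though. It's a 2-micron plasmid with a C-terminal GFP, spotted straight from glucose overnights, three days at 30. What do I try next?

Turn the expression down first. GAL on a 2-micron plasmid can make enough foreign protein to sicken yeast regardless of activity. Move both versions to a CEN plasmid or integrate them. Pregrow in selective 2% raffinose, since coming straight from glucose delays induction and probably explains the slow empty vector. Spot fivefold dilutions from an OD600 of 0.5 onto 2% raffinose with 0, 0.02, 0.2 and 2% galactose, and photograph on days two to four. You can try that with your current strains while cloning.

Meanwhile, look at the GFP after four to six hours of induction. Bright clumps in both strains suggest aggregation, so try a small tag or the kinase domain alone. Include a GFP-only strain, which controls for expression burden better than empty vector, and check protein levels by western.

If both stay toxic at low expression, the mutant may retain activity, particularly if it's a lysine-to-arginine change. Mutate the catalytic aspartate as well. Restored growth points to residual activity, while continued sickness suggests the protein is binding something yeast needs.

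Should no dose separate them, drop growth as the readout. Run induced lysates on a Phos-tag gel and look for a phosphatase-sensitive shift specific to wild type, or express both in E. coli, where many plant kinases autophosphorylate readily.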